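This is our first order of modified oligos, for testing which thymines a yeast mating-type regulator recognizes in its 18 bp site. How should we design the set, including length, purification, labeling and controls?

I'd replace each thymine with deoxyuridine (dU), one at a time on both strands. This removes the major groove methyl while preserving base pairing, and takes one modified oligo per A:T pair, so 18 at most.

- Make the duplexes about 30 bp, with six flanking base pairs on each side and G:C pairs at the ends. Use about 60 bp for any you'll footprint.
- Order at the 100 nmol scale with HPLC or PAGE purification and mass confirmation. Specify deoxyuridine so you don't get the RNA base.
- For affinities, label only one wild-type probe, with a 5' fluorophore, and use the variants as unlabeled competitors. Fluorescein suits anisotropy, while phosphorus-32 with gel shifts is better for subnanomolar Kds.
- Include unlabeled wild type in every experiment, plus a known binding mutant, a scrambled site and a dU in the flank, which should be neutral. Order extra of both unmodified strands, since every dU variant needs one as its partner.

Measure each strand by A260, then anneal at 10 µM in 10 mM Tris pH 8, 50 mM NaCl and 1 mM EDTA. Heat to 95 °C for two minutes, cool over an hour or more, and check for leftover single strands on a native gel.

Measure the wild-type Kd first, with probe well below it. Then choose a protein concentration that binds about half the probe and run 10 to 12 competitor concentrations in triplicate. A methyl contact may be worth only twofold, so concentration errors matter. Confirm hits by direct titration, bearing in mind that dU can also act through DNA shape.

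An unchanged Kd with dU leaves contact unresolved, because the complex may rearrange and compensate. Before dismissing a conserved thymine, compare C:G with 5-methyl-C:G there. Also footprint the T, dU and methyl-C duplexes with DNase I, free and bound, with one strand end-labeled. Methyl-C rescue with a normal footprint supports methyl recognition, while dU cleavage changes seen only with protein indicate an altered complex.

If the protein binds as a dimer, add symmetry-related double substitutions to amplify small effects. On a tight budget, substitute clusters of two or three thymines first and split up those that matter.

Use purified protein if you can. Yeast and E. coli extracts contain uracil-DNA glycosylase, which will attack these oligos, so add the inhibitor Ugi to anything crude.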